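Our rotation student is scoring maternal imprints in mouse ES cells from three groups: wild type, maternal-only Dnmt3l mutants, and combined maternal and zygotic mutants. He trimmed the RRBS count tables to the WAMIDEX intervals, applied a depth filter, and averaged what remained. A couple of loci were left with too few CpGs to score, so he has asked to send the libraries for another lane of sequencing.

Postpone the extra lane until he has examined the untrimmed tables. The missing CpGs may already be deeply sequenced, lying between or just past approximate catalogue intervals, where further reads would be discarded too. He should view the gaps and 1–2 kb flanks for runs near 50% in wild type and severely reduced across maternal-only replicates. Combined mutants are a poorer guide because they also lose methylation elsewhere. He should merge or extend through those runs alone, rescore every sample, and report both sets of boundaries, validating important changes in separate lines.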